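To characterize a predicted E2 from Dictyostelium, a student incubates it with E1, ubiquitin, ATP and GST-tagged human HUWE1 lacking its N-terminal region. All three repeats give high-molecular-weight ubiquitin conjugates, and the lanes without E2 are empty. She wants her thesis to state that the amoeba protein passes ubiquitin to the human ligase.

She should add a catalytically dead E2 and a direct charging assay before making that statement.

**1. Why are her repeats insufficient?**

Each omission removes the protein along with its chemistry. Truncated GST-HUWE1 can produce conjugates with an unchargeable E2 variant despite an empty no-E2 lane. This behaviour is sparsely documented, but repetition cannot exclude it.

**2. Which results would support transfer?**

First, E2 incubated briefly with E1, ubiquitin and magnesium-ATP should gain about 8.5 kDa on a nonreducing gel and lose that shift upon reduction. Second, a folded, unchargeable cysteine-to-alanine mutant, used at the wild-type concentration, should fail to support the smear. If both forms support it, the assay is inconclusive, and she could follow discharge from purified, charged E2 onto HUWE1 without E1.

**3. What changes if the protein belongs to the UBE2N family?**

She should measure charging without its variant partner, which can deplete the thioester, and assay ligases both with and without it. Before reporting inactivity, she must look for monoubiquitination and unanchored chains.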